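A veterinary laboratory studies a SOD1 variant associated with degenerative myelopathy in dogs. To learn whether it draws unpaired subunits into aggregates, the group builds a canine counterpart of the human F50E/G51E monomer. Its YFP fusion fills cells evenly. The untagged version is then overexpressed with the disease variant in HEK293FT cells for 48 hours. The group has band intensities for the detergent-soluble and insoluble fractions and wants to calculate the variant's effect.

Suppose a fraction f of the total partner T is insoluble. The pellet holds fT and the supernatant holds (1 − f)T, giving an aggregation index of pellet/supernatant = f/(1 − f). Nothing in this expression identifies why the protein became insoluble. Attributing it to the disease variant requires f to be small without that variant.

Untagged human F50E/G51E fails that requirement. Although nearly native when purified, it rivals the ALS mutant A4V in insolubility under these conditions. Its fluorescent fusions still look soluble, so the even YFP signal offers no assurance.

The canine protein may behave differently and needs its own test. Confirm that it dimerizes poorly, then measure its index alone, untagged, with the same cells, expression level, timing and detergent. Include wild-type and A4V standards.

A baseline near wild type permits the planned readout. Otherwise, compare indices with and without the variant at 24 and 48 hours. Do not subtract a fixed background, because each protein may alter the other's solubility. A shift demonstrates influence, while shared aggregates require separate evidence.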